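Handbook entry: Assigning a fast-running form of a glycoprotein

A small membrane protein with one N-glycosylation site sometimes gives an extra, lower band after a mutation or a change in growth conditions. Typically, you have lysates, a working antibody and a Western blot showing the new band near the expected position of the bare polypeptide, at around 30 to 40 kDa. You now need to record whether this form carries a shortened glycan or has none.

First establish whether your gel distinguishes one sugar from none. Endo H leaves one GlcNAc on the protein, while PNGase F removes the entire glycan. The products differ by only 0.2 kDa, yet the Endo H product can run visibly higher, because migration also reflects shape, charge and SDS binding. Treating them as interchangeable standards can therefore lead to a wrong assignment.

1. Obtain the same protein in a high-mannose form, such as from an early glycan-processing mutant. An Endo H-resistant form cannot supply the one-sugar standard.
2. Denature the sample. If boiling aggregates the protein, try 1% SDS at room temperature.
3. Divide it into untreated, Endo H and PNGase F portions. Add nonionic detergent before PNGase F, because SDS inhibits it. Digest completely so that each standard is a single species.
4. Load untreated, Endo H, PNGase F and unknown samples in that order. Aim for thin, equally intense bands, since a heavy band can hide the gap.
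5. Look for a clear drop after Endo H, representing about 1–1.7 kDa, and a slight further drop with PNGase F. **The assignment depends on this second step being reproducible.** Without it, the gel cannot tell one sugar from none.
6. If the standards separate, compare the unknown with both. Alignment with the PNGase F product supports absence of glycan, whereas a slightly higher position suggests remaining sugar.
7. Treat the unknown with PNGase F as well. A shift confirms an N-glycan. An unchanged band is inconclusive, because the shift may be unresolved, and lone GlcNAc residues and core α1,3-fucosylated glycans resist the enzyme.

The evidence for this resolution is qualitative and limited to one protein. Large proteins, diffuse bands and short gels may give no gap. PNGase F also changes asparagine to aspartate, which may affect migration. Use mass spectrometry or NMR to identify any remaining sugars.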